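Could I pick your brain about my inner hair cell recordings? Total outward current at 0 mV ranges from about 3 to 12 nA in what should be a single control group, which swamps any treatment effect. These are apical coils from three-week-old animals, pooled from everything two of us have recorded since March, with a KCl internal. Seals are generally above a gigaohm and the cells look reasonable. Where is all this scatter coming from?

My first suspect is series resistance, which a good seal tells you nothing about. At 10 nA, just 3 MΩ left uncompensated gives a 30 mV error, so cells nominally at 0 mV can sit at very different points on their activation curves.

Plot current against residual resistance, marking points by operator, then against date, age and time since dissection. In order, I'd look for these patterns:

- Smaller currents with higher resistance suggest voltage error. Replot against corrected voltage and compare at a value all cells reach, such as -25 mV. Aim for under 5 MΩ with 80% compensation.
- A variable fast component suggests differences in BK, which is sensitive to cell health, age and cochlear position. Measure at about 1.5 ms and at steady state, and standardise age, location and a 90-minute recording window.
- Clustering by person or month suggests temperature, solutions or analysis. Compare bath temperatures, calcium buffering, holding potentials, leak subtraction and junction potential corrections.

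Check capacitance too, although cell size is unlikely to explain a fourfold range.

If the old records don't settle it, both record from the same animals for two days with shared solutions, measuring at a fixed time after break-in. For the treatment comparison, interleave fresh controls and use animals as your replicates, since a pool stretching back to March will carry every drift in technique.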